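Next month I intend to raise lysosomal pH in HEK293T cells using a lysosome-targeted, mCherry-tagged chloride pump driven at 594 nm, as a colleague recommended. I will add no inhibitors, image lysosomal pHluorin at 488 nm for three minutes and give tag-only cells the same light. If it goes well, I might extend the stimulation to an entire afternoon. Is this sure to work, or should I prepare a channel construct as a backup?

Provided your pump is NpHR3.0, the three-minute experiment uses an established effect in the right cells. Activating it at 594 nm raises lysosomal pH in HEK293T cells, and pHluorin gains brightness over about one to three minutes. How chloride pumping brings this about is unresolved, but you do not need the mechanism to use it.

Skip ChR2 as a backup. It passes protons, yet with V-ATPase operating it makes these lysosomes more acidic, so it cannot stand in for your pump.

Select cells showing both lysosomal mCherry and pHluorin, record their starting fluorescence and compare their change with that of the equally illuminated tag-only cells. That comparison confirms that your expression and light delivery are adequate.

The afternoon version is less certain. Cells stay viable for six hours under 589 nm light at 2.15 mW/cm², delivered as 80 ms pulses at 5 Hz, but a sustained pH rise over that period is unproven. Go ahead with the short experiment as planned, and include pH measurements at later time points when you extend it.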